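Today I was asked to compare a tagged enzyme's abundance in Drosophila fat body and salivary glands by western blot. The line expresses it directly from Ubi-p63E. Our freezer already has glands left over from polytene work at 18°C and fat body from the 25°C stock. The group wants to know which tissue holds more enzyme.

A stronger gland band could simply reflect the incubator. Protein driven by Ubi-p63E can be more plentiful after rearing at 18°C, even though GAL4/UAS would lead me to predict less. Equal loading cannot separate that from a tissue difference. The only precedent I know is MSL1 plus MSL2 at 86Fb, so this enzyme needs its own test. I will dissect both tissues from the same 25°C larvae for the real comparison, and run 18°C glands alongside to see whether cooling raises the normalized signal.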